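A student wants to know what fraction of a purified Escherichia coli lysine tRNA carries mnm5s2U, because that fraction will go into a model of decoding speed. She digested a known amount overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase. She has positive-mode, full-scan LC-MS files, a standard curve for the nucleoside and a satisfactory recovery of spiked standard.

**1. Occupancy is usually calculated as moles of free nucleoside per mole of tRNA. Why could that come out too low?**

These enzymes can release mnm5s2U in three forms: the nucleoside, a resistant dinucleotide with the neighboring uridine, and an unidentified product about 154 Da heavier than the nucleoside. Long digestion shrinks the dinucleotide pool, but that cleavage apparently also makes the +154 product. Her calculation would treat both extra forms as unmodified tRNA. The spike gives no warning, because it never had to be cleaved from RNA.

**2. How should she obtain the numerator?**

She should extract m/z 304.096 for the nucleoside, 610.121 for the dinucleotide and, above all, 458.1 ± 0.2 for the +154 product, narrowing that window once she has a measured mass. The forms may elute apart, so she must search the entire run. Each candidate needs the right isotope pattern, fragments of the modified base and absence from an enzyme-only blank. Then she calculates:

Occupancy = Σ(peak area ÷ that form's response factor) ÷ moles of tRNA.

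Her curve supplies only the free form's factor. Borrowing it for the others makes the occupancy semiquantitative.

**3. When is the result fit for the model?**

She should vary enzyme dose and incubation time and confirm that the total holds steady as the forms shift. Ideally, she should also recover the expected amount from a known quantity of an oligonucleotide containing mnm5s2U.

If the extra forms are negligible, her original calculation stands. If they are substantial and cannot be calibrated, she can validate another digestion, give the model a lower bound on occupancy, or report detection alone. She cannot apply a fixed correction, because the evidence for the product is qualitative, comes from one laboratory's negative-mode work and does not establish its abundance.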